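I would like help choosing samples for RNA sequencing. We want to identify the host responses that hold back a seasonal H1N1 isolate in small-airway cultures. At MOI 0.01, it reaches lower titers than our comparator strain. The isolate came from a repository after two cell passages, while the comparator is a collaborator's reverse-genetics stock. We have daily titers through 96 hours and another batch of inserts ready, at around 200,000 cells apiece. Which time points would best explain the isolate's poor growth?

First establish that the poor growth belongs to the strain. Your passaged stock may contain more defective interfering particles, which go uncounted in titrations, compete with complete virus and can induce interferon. Sequencing could then give you a convincing antiviral signature that describes only that preparation. An MOI of 0.01 does not rule this out.

With r such particles per infectious unit, about 1 − exp(−r × MOI) of the first infected cells also receive one. If r were 20, that would be 18% at your dose and 2% at 0.001.

1. Set up both viruses at 0.001, 0.01 and 0.1 in one batch, with at least three inserts per condition. Commit in advance to 0.001 as the main comparison.
2. Count the cells and multiply by the MOI. For 200,000 cells, add 200, 2,000 or 20,000 infectious units.
3. Check that every lowest-dose insert becomes infected. Otherwise, move both viruses to about 0.003.
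4. Model log titers with a strain-by-dose interaction, accounting for time and repeated sampling. Overlay each virus's curves too. Extra inoculum should produce an earlier peak, so be wary if it produces a lower one.
5. Read the pattern before the plateau. A deficit throughout the series supports a strain effect. Flattening only at the upper doses points to the stock. A deficit only at the bottom may be a true spreading difference that larger inocula mask.
6. If the stock looks responsible, compare genome-to-infectivity ratios or assay defective genomes. Then rerun 0.001 and 0.1 with an independent, preferably plaque-purified, lot. A deficit that vanishes probably came from the first lot.

Support for these particular doses is limited, and the role of defective particles was inferred, so those checks matter. If the difference survives, sequence at the verified low dose, just before and just after the curves separate.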